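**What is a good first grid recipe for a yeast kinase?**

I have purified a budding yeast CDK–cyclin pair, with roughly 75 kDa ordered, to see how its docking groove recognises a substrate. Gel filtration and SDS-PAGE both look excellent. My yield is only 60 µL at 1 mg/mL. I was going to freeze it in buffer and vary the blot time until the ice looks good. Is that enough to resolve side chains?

It may not be. Complexes in this family can show extreme preferred orientation even in ideal ice, probably because one surface clings to the air–water interface. Gel filtration gives no warning, and the reconstruction blurs along the favoured view. Detergent could exhaust your stock, and tilting fills only part of the gap. I would try a peptide additive on day one, with steps 3 and 5 mattering most.

1. Get the additive in advance. Look for the lysine-rich, 21-residue cryo-EM peptide that resembles the start of cyclin B1. Lookalike peptides are untested.
2. Bring your protein to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Working on ice, add substrate, set aside a control portion, and add the additive to the rest at 200 µM.
4. Put 4 µL on each plasma-cleaned R1.2/1.3 holey gold grid at 5 °C and 100% humidity. Blot for 1–2 seconds, then plunge.
5. Take 500 or more movies of each sample, running 2D classification and 3D refinement live. Compare the angle plots and directional resolution. Keep only grids with well-spread views and no streaks in the map.
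6. Collect at 300 kV, using about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Approaching 2.3 Å can take tens of thousands of movies.
7. Inspect the docking groove carefully, since bound additive could be mistaken for your substrate.

If one view still dominates, consider trimming flexible domains, and then turn to detergent or tilt. If your control already has enough views, leave the additive out.

The recipe has little independent validation, and neither its best dose nor its superiority to other rescues is established. Your control will tell you whether it helps the yeast protein.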